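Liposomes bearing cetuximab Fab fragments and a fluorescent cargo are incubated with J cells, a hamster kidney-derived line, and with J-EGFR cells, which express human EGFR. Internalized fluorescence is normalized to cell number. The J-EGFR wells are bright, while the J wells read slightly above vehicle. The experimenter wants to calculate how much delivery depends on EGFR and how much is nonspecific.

Measure background by blocking EGFR within each line, including the parent. The reason follows from what contributes to the signal.

After subtracting each line's vehicle blank, the unblocked readings are approximately:

U(J-EGFR) = H + O + N

U(J) = O + N

Here H is delivery through human EGFR, O is delivery through hamster EGFR, and N is nonspecific uptake. Subtracting the lines gives only H and leaves O counted as background. Cetuximab's failure to bind mouse EGFR does not make O zero in a hamster.

Add free cetuximab an hour before the liposomes and keep it present, titrating from about 80 µg/mL until inhibition plateaus. This suppresses H and O, leaving the blocked reading B ≈ N. Within each line, therefore:

**Receptor-dependent delivery = U − B**

**Dependent fraction = (U − B)/U**

In J cells, U − B estimates O. An O near 1% of H barely changes the corrected engineered signal, yet could dominate the supposed background.

Check that an isotype antibody does not inhibit. The hamster route lacks genetic confirmation, so stain for support and use knockdown to confirm it.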